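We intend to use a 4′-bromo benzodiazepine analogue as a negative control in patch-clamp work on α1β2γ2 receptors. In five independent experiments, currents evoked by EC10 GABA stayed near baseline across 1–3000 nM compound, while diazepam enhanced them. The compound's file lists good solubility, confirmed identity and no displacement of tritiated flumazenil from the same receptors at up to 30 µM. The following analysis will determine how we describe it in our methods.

Apparent inactivity calls for a second curve in flumazenil when a compound might be enhancing current through the benzodiazepine site while depressing it through another. The 4′ halogen would ordinarily raise that suspicion. Here the binding data show that the analogue leaves the classical site essentially unoccupied, even at ten times our highest recording concentration, so that cancellation cannot be operating.

We will therefore normalize each response to GABA alone, correct for rundown and present means with confidence intervals. The methods will state that no modulation was detectable over the tested range.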